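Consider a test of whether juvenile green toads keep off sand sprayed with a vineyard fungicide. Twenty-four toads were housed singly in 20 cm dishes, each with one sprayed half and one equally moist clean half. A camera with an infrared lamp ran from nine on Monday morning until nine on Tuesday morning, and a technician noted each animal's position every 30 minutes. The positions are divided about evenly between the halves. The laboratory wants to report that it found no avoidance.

An even split can mislead when animals are watched for only an hour or so. Some have not yet moved, and others have not chosen a resting place, so even a strongly avoided product can score near 50%. These recordings, however, cover a whole day and night. That problem does not arise, and the ordinary analysis can go ahead. Half-hourly scoring is also reasonable, because it changes mean occupancy very little, although a borderline effect may lose significance.

First, discard positions within a 2.5 cm strip along the dividing line, where a toad may touch both surfaces.

Second, calculate each toad's occupancy as 100 × treated positions / (treated positions + clean positions). This gives 24 values, one per animal.

Third, make the routine checks. Confirm that the toads visited both halves, and plot hourly and cumulative occupancy to see that the cumulative estimate has leveled off. Continued drift would be a reason to record for longer.

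Fourth, compare the 24 values with 50% using a Wilcoxon signed-rank test. With a single product, no correction across products is needed. Give the median and a confidence interval, since individuals vary widely, and follow up any trend. Distance moved per hour on each side would require continuous tracks, and it is not needed to answer this question.

If the checks are satisfactory and the test is not significant, the laboratory should report as planned that no avoidance was detected over 24 hours on sprayed sand. The interval shows how large a preference over that day remains compatible with the data. There is no need to repeat the experiment or score additional frames. As usual, the conclusion applies to the species and surface tested, and it does not say whether contact with the fungicide is harmful.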